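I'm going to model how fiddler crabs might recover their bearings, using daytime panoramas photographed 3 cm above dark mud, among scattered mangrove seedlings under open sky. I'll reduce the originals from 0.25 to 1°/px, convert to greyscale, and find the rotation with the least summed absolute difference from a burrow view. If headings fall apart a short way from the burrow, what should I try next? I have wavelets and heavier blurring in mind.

Before replacing a simple matcher, ask whether one part of its input is drowning out the rest. A total of differences responds to the size of a contrast, regardless of its reliability. A more elaborate method may cure the trouble just by silencing that part, leaving you with the wrong explanation of why it worked.

Seedlings against bright sky are the candidate here. In simulated grassland, raw greyscale fares poorly, probably because it aligns nearby outlines against the sky, and these change quickly with position. With the sky zeroed, it can rival edges and overtake wavelets at 1°/px. I can only suspect the same on a mudflat, but wavelet details erase uniform sky too, so their success could wrongly persuade you that crabs need feature detectors.

Try darkening the sky first. Threshold it using the intensity histogram, making sure that the mask doesn't catch glistening mud, and set it to zero in the burrow view and every test view. Confirm that sky and terrain now differ less. If the sky was the problem, the distance at which 10% of locations err by over 22.5° should grow.

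Then try the magnitudes of first-level vertical Haar details, going back to your originals to include 0.5°/px. In grassland their benefit comes from fine, distant detail, which heavier blurring would remove. Prefer them only if they outdo the dark-sky pixels at the same resolution.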